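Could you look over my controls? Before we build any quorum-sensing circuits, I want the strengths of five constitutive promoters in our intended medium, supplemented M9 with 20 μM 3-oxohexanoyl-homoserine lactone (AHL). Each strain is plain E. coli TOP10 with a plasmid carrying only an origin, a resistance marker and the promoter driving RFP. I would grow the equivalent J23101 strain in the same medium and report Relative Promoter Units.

Your controls are fine. Giving AHL to a J23101 reference causes trouble when those cells also make LuxR, because the two together repress the promoter and inflate every value divided by it. Neither TOP10 nor your plasmids carry luxR, and AHL alone does not repress J23101.

Subtract background from fluorescence F and optical density OD, average S = (dF/dt)/OD during exponential growth, and divide each promoter's S by that of J23101. Go ahead with all six strains in the same AHL-containing medium.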